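When does a tagged protein stop speaking for the untagged one? The A2A adenosine receptor still binds blocking drugs normally with a large tag on its cytoplasmic tail, but needs much more activator to signal. The tag probably gets in the way of its G protein partner.

In worm neurons, the fluorescent tag mNeonGreen gathers into spots unaided, probably by clumping, and so could give a diffuse protein a false address. Tags can thus remove interactions or introduce them.

Exercise.

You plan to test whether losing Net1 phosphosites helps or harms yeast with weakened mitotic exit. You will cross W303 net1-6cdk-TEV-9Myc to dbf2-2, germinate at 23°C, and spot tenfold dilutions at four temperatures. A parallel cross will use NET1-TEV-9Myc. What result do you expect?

Solution. As with the receptor, a fusion is the only representative of the protein of interest, so its phenotype may partly belong to the tag. Neither example predicts the direction. This particular fusion reportedly worsens dbf2-2, so expect poorer growth, inviting the conclusion that the substitutions are harmful. Yet untagged net1-6cdk suppresses dbf2-2. The mechanism is unknown.

The parallel cross cannot settle matters. A control can catch a tag that acts alone, as in the worm, but this one misses any effect requiring both tag and mutation. Before crossing, put only the substitutions into the native locus by scarless replacement, and confirm the full sequence and native stop codon. Include temperatures above the dbf2-2 limit, where these untagged doubles should outgrow their single-mutant siblings.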